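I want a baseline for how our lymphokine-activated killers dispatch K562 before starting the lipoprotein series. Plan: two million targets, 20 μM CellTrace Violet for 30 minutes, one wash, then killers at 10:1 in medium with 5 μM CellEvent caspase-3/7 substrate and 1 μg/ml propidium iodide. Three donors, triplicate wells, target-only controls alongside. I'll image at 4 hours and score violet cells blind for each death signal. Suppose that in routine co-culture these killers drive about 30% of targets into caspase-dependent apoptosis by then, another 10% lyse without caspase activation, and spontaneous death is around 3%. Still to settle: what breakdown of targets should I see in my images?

Let's follow a target through the assay. It carries violet dye bound covalently to its proteins, gains a green nucleus if caspase-3/7 cleaves the substrate, and turns red when its membrane fails. Because the violet is bound, a freshly lysed cell should dim but generally remain identifiable.

First we should ask whether the reporters change the death we're measuring. CellTrace at 20 μM is on the high side, but dye burden mainly shows up as slower proliferation over days, and we're asking a robust line to last four hours. It would have to kill several extra percent of targets to shift our breakdown, which is unlikely and would show in the target-only wells. CellEvent could in principle compete with natural caspase substrates, but 5 μM is an ordinary working concentration, and it is cleaved without disabling the enzyme. It would need to block most caspase activity to divert cells from apoptosis, and we have no reason to expect that.

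Next, could one wash leave enough dye to label the killers? With ten killers per target, counting them would badly dilute our percentages. But the leftover dye is heavily diluted, and its reactive ester is consumed by hydrolysis and amines in the medium. Any stained killers should be far dimmer than the targets, as well as smaller.

Finally, some apoptotic cells will lose membrane integrity by four hours and show both colours. That would inflate direct lysis if we counted every red cell as lysed, but we record both signals, so we can put double positives with apoptosis.

We should therefore see about 30% of violet cells green, with or without red, about 10% red only, and roughly 57–60% with neither signal. Target-only wells should show about 3% death. Donors will scatter around those figures, but roughly three-quarters of the killing should be caspase-positive.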